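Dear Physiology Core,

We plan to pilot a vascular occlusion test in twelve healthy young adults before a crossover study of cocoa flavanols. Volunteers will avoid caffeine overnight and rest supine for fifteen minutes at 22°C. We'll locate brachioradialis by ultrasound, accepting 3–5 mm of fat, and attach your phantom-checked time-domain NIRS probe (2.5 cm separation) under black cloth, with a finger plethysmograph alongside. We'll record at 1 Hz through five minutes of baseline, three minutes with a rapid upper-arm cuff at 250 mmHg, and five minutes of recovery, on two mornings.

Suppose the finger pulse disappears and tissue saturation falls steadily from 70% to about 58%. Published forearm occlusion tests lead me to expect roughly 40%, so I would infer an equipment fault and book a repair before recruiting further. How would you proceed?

Tissue saturation reflects the oxygenated share of hemoglobin and myoglobin in the sampled volume. Once inflow stops, it falls at a rate set by oxygen consumption relative to the local store, so the minimum depends on how long the cuff stays inflated. The observed fall is 12 percentage points in three minutes, or four points per minute. As a rough estimate, resting muscle consuming 20 to 30 micromoles of oxygen per liter each minute, with a binding capacity of 400 to 600 micromoles per liter, should lose three to eight points per minute. A working instrument could therefore give exactly this trace.

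The expectation of 40% probably comes from different conditions. Forearm tests commonly use five minutes of occlusion, which at this slope would give roughly 50%, and some continue until a target of 40% is reached. Many also use continuous-wave devices, whose scattering assumptions and calibration can yield larger swings than time-domain measurements. Their endpoints do not transfer directly to this protocol.

Several things could conceal a deeper fall, but none fits well. Incomplete arterial occlusion is unlikely with rapid inflation to 250 mmHg, a vanished finger pulse and a decline that never plateaus. Overlying fat dilutes the muscle signal somewhat, but 3–5 mm still allows useful muscle sensitivity at 2.5 cm separation, and that dilution is not a malfunction. Black cloth limits stray light, while sampling at 1 Hz easily captures so slow a change. The phantom check, plausible baseline and steady response all weigh against a hardware problem, and a repair would alter neither the cuff duration nor the muscle's metabolism.

The risk of an equipment fault appears low, and the greater risk is delaying the study over a mismatched benchmark. With fairly high confidence, 58% should be read as a plausible result of three minutes of occlusion on this instrument. Recruitment should continue under the existing protocol without booking a repair, letting the pilot establish the expected range.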